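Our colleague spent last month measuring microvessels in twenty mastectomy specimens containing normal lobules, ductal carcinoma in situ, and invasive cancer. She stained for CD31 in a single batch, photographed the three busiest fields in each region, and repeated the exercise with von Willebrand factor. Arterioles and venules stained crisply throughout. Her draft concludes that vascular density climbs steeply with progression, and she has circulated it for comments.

The normal baseline needs another look before that conclusion stands. Both of her stains can miss most capillaries in healthy lobules, which often reveal themselves through CD36 instead. Cancer vessels are usually CD31-positive and CD36-negative, so the loss falls mainly on her controls. Agreement between her stains offers little reassurance, and crisp arterioles say nothing about capillary detection. The baseline could be as much as threefold too low, although that figure is extrapolated and other laboratories' findings are mixed.

She should test it on her own blocks:

1. Image CD31 and CD36 separately on one section, adding vimentin to help reject plasma cells. Titrate CD31 on lobular capillaries and set thresholds against slides without primary antibody.
2. Choose fields by anatomy, keeping intralobular, interlobular, and tumor stroma apart.
3. Discard adipocytes, then examine CD36-only structures for single-file erythrocytes, laminin, and continuity with CD31-positive vessels.
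4. Score each validated vessel with either marker once, including its pericytes, and divide by compartment area.

The revision should also give the CD36-only, CD31-only, and double-positive shares. Some of her apparent vessel growth may be a change in phenotype.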